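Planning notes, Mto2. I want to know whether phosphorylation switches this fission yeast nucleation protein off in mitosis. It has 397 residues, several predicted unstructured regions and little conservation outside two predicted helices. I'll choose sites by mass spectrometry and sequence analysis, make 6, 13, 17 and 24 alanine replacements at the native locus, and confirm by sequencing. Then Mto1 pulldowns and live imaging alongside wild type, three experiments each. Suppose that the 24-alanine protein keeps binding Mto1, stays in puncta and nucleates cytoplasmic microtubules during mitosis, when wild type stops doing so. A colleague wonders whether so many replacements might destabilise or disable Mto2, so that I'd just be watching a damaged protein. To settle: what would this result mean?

The telling detail is the direction of the phenotype. The mutant keeps working at a time when wild type stops. An unstable or disabled Mto2 should resemble a deletion, with poor cytoplasmic nucleation and loss of the puncta. Here it binds Mto1, assembles into puncta and nucleates microtubules, which are the very activities that damage would remove.

Twenty-four replacements are about 6% of the protein, so the question is reasonable, but largely disordered, poorly conserved sequence usually tolerates such changes. Could the puncta be aggregates? Inert clumps would not be expected to nucleate microtubules. A somewhat lower protein level would weaken nucleation, working against the observed result, and expression from the native locus avoids the excess that a plasmid might produce. General damage therefore does not explain this outcome.

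I would read the result as strong evidence that phosphorylation of Mto2 switches off the Mto1/2 complex in mitosis, by disrupting Mto1 binding and assembly into nucleating puncta. At least some of the 24 sites are needed for that shutdown, although they need not all contribute. The 6, 13 and 17 alanine strains will show how the control is distributed: progressively greater persistence would suggest a cumulative effect of many phosphates, while an abrupt change would point to a threshold or to important sites in the added set.

I will go ahead with the series as planned.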